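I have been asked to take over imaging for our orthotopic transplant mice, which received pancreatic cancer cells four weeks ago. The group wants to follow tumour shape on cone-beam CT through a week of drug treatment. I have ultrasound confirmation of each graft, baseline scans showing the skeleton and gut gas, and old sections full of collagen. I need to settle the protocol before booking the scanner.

The step that matters most is leaving about 24 hours between intravenous Fenestra LC and the scan. I could easily dismiss a liver agent for such fibrous tissue, yet spontaneous KPC tumours accumulate it despite poor perfusion. At one hour it mainly shows vessels, whereas a day later parts of the tumour can rival liver. A dark early image would therefore settle nothing.

That evidence is thin, the mechanism is unknown, and my grafts may behave differently. I will give the supplier's dose to a few mice first and scan the next day at 60 kV and 0.8 mA with 1440 projections. Liver and spleen will be my bright references, and kidney my low one. I will match any unevenly enhanced mass to ultrasound, then scan it excised beside those three organs to confirm uptake.

If that works, I will outline whole masses, dim patches included. One dose can last at least six days in KPC tumours, ending up strongest at the border, so I will check what remains before reinjecting.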